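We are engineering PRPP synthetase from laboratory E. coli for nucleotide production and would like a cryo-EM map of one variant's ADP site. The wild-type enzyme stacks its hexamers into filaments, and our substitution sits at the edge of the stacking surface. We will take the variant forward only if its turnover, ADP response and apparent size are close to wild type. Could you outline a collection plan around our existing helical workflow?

Make the helical workflow depend on a short imaging session. Your selection criteria could admit a protein that has no filaments on grids. In human cystathionine beta-synthase, the interface variant P422L can meet equivalent criteria and still appear, without ligand, as dimers with the odd tetramer. Whether that carries over to your bacterial enzyme is something a few micrographs will tell you.

Freeze variant and wild type together, at one concentration and in one buffer, using the conditions you intend for the full run. Prepare each with and without ADP, since a ligand can change assembly, and check for precipitate.

If the variant has filaments, keep your tracer. If they appear only in wild type, tracing will miss the free hexamers, regardless of whether filaments never formed or came apart during freezing. I would then begin with blob picking at hexamer dimensions and see how the classes look. Use a box 1.5–2 times the hexamer's longest axis, add a larger pick for stacked pairs, and leave helical symmetry off. Hold the long session until you have inspected the variant's ADP grid.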